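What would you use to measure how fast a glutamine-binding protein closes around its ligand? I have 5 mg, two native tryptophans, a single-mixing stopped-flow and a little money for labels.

I'd use the native tryptophans in your stopped-flow first. Your 5 mg is about 200 nmol, enough for hundreds of shots. The catch is that closure may outrun the 1 to 2 ms dead time, leaving you with a lower limit.

1. Remove any copurified glutamine by unfolding in 6 M guanidinium chloride, dialyzing in denaturant and refolding. Try a small portion first.

2. Record emission spectra with and without fresh glutamine, exciting at 295 nm. A change of about 5% is workable.

3. Mix 0.2 to 0.5 µM protein with 2 to 200 µM glutamine (final concentrations) at 5 to 10 °C to slow things down. Start with a 320 nm long-pass filter and average eight shots. Work upward in concentration, since binding is very fast.

4. Plot observed rate against concentration. For binding followed by closure, the plateau is the sum of the closing and opening rates. A straight line gives you the association rate constant and means closure is faster than your fastest measured rate.

If the signal is poor, spend the money on acrylodan or IANBD and label a single engineered cysteine near the cleft, checking that affinity survives. A FRET pair across the lobes is better for proving that the signal reflects closure. If speed is the obstacle, labels alone won't help, so find a collaborator with temperature-jump equipment.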